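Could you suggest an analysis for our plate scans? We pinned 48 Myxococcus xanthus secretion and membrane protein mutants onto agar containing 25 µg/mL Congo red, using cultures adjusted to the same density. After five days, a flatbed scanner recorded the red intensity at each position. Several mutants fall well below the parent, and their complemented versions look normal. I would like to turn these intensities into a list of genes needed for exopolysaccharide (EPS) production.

Treat the low scorers as candidates until you know whether they tolerate the dye. Congo red at this concentration can inhibit envelope mutants, and a scanner records sparse growth as weak color. Complementation restores dye resistance too, so it cannot settle the matter.

1. Repin the array with and without dye, scoring growth separately from redness.
2. Give priority to viable counts, since a dense pin deposit can hide losses. Plate tenfold dilutions of each candidate, its complement and the parent on both media in triplicate. Plating efficiency is colony-forming units per mL with dye divided by those without.
3. Pin onto separate plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue. Include a known EPS-negative strain, and lower the dose if growth suffers.

List a gene as affecting EPS when its mutant grows comparably but stains weakly with both alternatives. An efficiency below the parent's with normal alternative staining belongs under "Congo red sensitive, no detectable EPS defect." Some genes may have both effects. How often sensitivity occurs is poorly known, so check every candidate.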